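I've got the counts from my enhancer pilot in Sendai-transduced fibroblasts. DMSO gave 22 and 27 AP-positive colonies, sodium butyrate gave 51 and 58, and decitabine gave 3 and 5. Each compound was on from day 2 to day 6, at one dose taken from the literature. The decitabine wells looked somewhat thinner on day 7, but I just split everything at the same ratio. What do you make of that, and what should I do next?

Butyrate looks like a real enhancer, giving about 2.2 times the DMSO count. Decitabine gave about a sixth of the control count, most likely because that dose was toxic or stopped the cells dividing. Splitting thinner wells at the same ratio then seeded fewer cells, so your counts mix cell loss with reprogramming efficiency. A slightly thinner well may not explain a sixfold drop alone, but decitabine damage can also show up after replating. It can also switch on interferon genes, which might suppress the RNA replication Sendai needs to supply the factors. That is less certain, but worth checking. I wouldn't write it off on one dose.

First, run a quick titration on spare fibroblasts, using 0, 10, 30, 100 and 300 nM decitabine plus your pilot dose for four days. Add it fresh daily from frozen single-use aliquots, as it degrades in medium. Count viable cells, replate equal numbers and count again three days later. Measure the interferon response genes OAS1, MX1 and MX2 by qPCR at both counts. Take forward the two highest doses that keep growth within about 80% of control, favouring any that leave those genes unchanged and bearing in mind that transduced cells may be more sensitive.

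Then repeat the reprogramming in triplicate with DMSO, butyrate at your current dose and those two decitabine doses, matching the solvent throughout. If you have room, try decitabine on days 8 to 12, since demethylation may help more later, and extend butyrate to about day 12 at 0.25 to 0.5 mM. Transduce one pool and divide it before treatment to reduce variation between wells.

On day 7, count every well and replate equal viable numbers, say 20,000 and 50,000 per well of a six-well plate. Measure Sendai RNA in the leftover cells. Report both the day 7 yield and colonies per cell replated. If decitabine matches or beats DMSO after that correction, cell loss was the problem. If healthy cells have much less Sendai RNA than the DMSO wells, suspect antiviral restriction, and drop the drug or test it with episomal plasmids. Score with TRA-1-60 or NANOG around days 21 to 28, because AP also stains partially reprogrammed colonies.

Two wells from one run is still a pilot, so confirm butyrate in three independent transductions, ideally including a second donor. If tolerated decitabine doses add nothing, drop it and use butyrate alone.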